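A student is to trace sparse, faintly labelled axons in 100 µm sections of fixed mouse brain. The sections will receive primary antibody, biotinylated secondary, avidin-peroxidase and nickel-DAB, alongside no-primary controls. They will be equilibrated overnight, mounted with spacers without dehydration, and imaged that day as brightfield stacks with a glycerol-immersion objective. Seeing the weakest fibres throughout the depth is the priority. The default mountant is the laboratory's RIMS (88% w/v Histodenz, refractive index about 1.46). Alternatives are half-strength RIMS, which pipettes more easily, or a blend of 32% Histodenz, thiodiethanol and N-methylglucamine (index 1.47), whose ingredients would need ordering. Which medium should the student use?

Nickel-DAB is seen because it absorbs light. A faint fibre deep in a 100 µm section is therefore easiest to see when the surrounding tissue scatters little and the objective stays sharply focused. RIMS at about 1.46 helps on both counts, reducing scattering while sitting close to the index for which a glycerol objective is designed.

Could clearing make the weakest axons disappear? It would suppress the refractive outlines of unstained structures, but the deposit would still absorb, and losing those outlines removes distractions. Half-strength RIMS, at roughly 1.40, would restore some of that clutter and add spherical aberration with depth. Easier pipetting is a poor return for that.

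Suppose the no-primary sections are clean and fibres are nevertheless missed. Might the mountant have removed the signal? The reaction product is an insoluble polymer, and Histodenz is a non-ionic solute used in near-neutral buffer, with no evident route to dissolving or bleaching it overnight. Any azide preservative would inhibit peroxidase, but the enzyme has finished its work by then. Slow changes during storage hardly matter when imaging follows on the day of mounting.

What about the middle of the section? Overnight equilibration is ample for a small solute to cross this thickness, while spacers and the absence of dehydration guard against flattening. Incomplete penetration of antibodies or avidin-peroxidase is the more plausible way to lose deep fibres. That risk is settled during staining, however, and none of these media would alter it. Nothing described suggests a staining problem that should hold up the choice.

That leaves the blend, whose index differs by only 0.01. Its other ingredients might help clear large or difficult specimens, but there is little reason to expect a visible gain in mouse sections this thin, and obtaining it means ordering and waiting.

The student should use the laboratory's full-strength RIMS and proceed as planned.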